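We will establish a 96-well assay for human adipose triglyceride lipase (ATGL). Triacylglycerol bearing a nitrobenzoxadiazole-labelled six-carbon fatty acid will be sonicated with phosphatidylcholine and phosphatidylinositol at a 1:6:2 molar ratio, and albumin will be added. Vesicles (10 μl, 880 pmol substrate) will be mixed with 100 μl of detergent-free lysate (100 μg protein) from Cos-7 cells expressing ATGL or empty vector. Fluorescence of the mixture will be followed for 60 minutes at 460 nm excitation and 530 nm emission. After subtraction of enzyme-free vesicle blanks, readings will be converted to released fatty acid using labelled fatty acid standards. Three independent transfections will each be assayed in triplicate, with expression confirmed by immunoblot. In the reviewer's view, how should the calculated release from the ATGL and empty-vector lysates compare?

Let's start with why the signal changes. About 11 mol% of our vesicle lipid carries NBD, so it is substantially self-quenched. Hydrolysis lets labelled fatty acid escape and bind albumin or other proteins, relieving that quenching.

Could intact substrate also brighten by moving into lysate membranes? It could, and our enzyme-free blank would miss that. However, triacylglycerol transfers slowly without a carrier, we have no detergent, and both lysates supply 100 μg of nearly identical cell material. To create or conceal the ATGL difference, this brightening would have to differ between lysates by about as much as the enzyme's signal. That is unlikely, so subtracting the vector result should largely remove it.

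Our standards need separate attention because NBD brightness depends on its surroundings. Preparing them in the same albumin and lysate mixture makes the picomole values meaningful. A mismatch would scale both results without reversing their order.

We should therefore calculate clearly greater release from the ATGL lysate, with a steeper rise over time. The vector lysate should give a smaller, nonzero value from endogenous lipases and any nonspecific brightening. We can take the difference between their early linear slopes as the ATGL-dependent activity.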